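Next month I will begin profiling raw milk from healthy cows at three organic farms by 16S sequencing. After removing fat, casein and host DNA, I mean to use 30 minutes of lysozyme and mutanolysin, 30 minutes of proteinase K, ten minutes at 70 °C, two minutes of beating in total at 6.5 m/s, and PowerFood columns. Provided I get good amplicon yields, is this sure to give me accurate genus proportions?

It is the right starting point, but results differ between labs, so confirm it in yours. That combination gives larger Staphylococcus and Streptococcus shares and higher Shannon diversity than vigorous beating alone. Yields are similar with either, and greater diversity is no proof of accuracy, so you need a reference.

1. Get a whole-cell mock community that includes both genera, Gram-negatives and Corynebacterium. Purified DNA cannot test lysis.
2. Put the mock and some farm milk through your protocol in triplicate, then through an enzyme-free copy with the same incubations, heat, beating and PCR.
3. Compare shares and diversity. A gap exceeding replicate variation shows an enzyme effect, and movement towards the mock's stated composition shows a gain in accuracy.
4. After digestion, test 10 seconds at 4 m/s against your planned beating. The milder setting may match better overall, though it can leave Corynebacterium underrepresented.

Go ahead with whichever setting fits the mock more closely, and keep digesting unless the enzymes prove unhelpful or make the fit worse.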